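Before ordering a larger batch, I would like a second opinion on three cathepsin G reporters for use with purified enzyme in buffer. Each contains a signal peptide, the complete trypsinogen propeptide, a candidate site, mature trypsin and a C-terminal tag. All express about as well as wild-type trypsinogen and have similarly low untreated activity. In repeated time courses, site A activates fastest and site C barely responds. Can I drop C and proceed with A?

All three constructs carry the complete propeptide ahead of the candidate site, so you can read the ranking as it stands. A good site can look poor when it replaces that acidic segment, because the resulting scaffold may supply less activatable zymogen. The warning sign is low yield together with low activity per milligram. Your constructs retain the segment and express normally, and A shows that the shared scaffold can be activated. The straightforward reading is that cathepsin G makes the activating cut poorly at C.

Drop C and take A through the usual checks. Choose an incubation time on its plateau, then measure substrate curves with and without cathepsin G. Include a control containing cathepsin G alone, and subtract any turnover it causes. Divide activated Vmax by untreated Vmax to obtain the signal window. Confirm propeptide removal by immunoblotting and the exact mature N-terminus by sequencing. If those checks are satisfactory, order the batch. Should you later move to biological samples, test for inhibitors and other activating proteases, particularly enterokinase.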